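Before booking an assay, ask how little activity would still give a normal reading, since any loss above that level will be hidden. Microscopists meet this with platelets. Partly inhibiting myosin, their contractile motor, sharply cuts force but leaves spreading and outline almost untouched, probably because those need only modest activity. Finer measurements of molecular packing reveal the change.

Bacterial geneticists meet it when mutating a signalling kinase. The little activity left in a badly damaged variant can produce the entire cellular response, so an essential contributor to catalysis seems irrelevant. They must assay purified protein. In both cases, the convenient measurement is too easily satisfied.

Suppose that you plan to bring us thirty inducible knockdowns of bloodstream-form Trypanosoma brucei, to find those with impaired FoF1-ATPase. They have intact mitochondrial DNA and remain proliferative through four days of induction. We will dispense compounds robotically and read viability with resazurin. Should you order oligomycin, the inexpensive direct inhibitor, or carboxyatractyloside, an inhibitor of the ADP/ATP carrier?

Your screen judges molecular machinery by a whole-cell outcome, and reserve capacity can absorb most of a defect before such an outcome changes. Viability stands where platelet outline and the bacterial response stood, supported by residual ATPase. Unlike those researchers, you can keep your readout, provided that the drug uncovers the deficit. Oligomycin does so poorly. Expect only about a twofold EC50 shift from strong depletion, with weaker hits liable to be lost.

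We recommend carboxyatractyloside, for which strong depletion can produce shifts from tenfold to approaching a hundredfold. This is an empirical preference with a small evidence base. Restricting ATP delivery probably overwhelms depleted cells, and reduced carrier levels may contribute.

Check cost and solubility, because intact cells need up to millimolar concentrations. Send an OSCP subunit knockdown and parental cells for a pilot first. We will plate induced and uninduced cells together over ten threefold doses, each with drug-free controls, and set the hit threshold from parental log EC50 ratios. Confirm hits by blue native immunoblotting, and blot for the carrier too.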